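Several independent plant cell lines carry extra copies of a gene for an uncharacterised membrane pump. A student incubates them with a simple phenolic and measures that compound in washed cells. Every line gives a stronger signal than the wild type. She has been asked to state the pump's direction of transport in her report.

Plant cells often convert a fed phenolic so quickly that stored glycosides outweigh the free compound, and an assay for the parent sees none of them.

**Does agreement among her lines establish import?**

No. It shows that the free pool reproducibly rises. An exporter can cause that rise while depleting the larger conjugated pool, and it would do so in each line. With only these readings, she should leave direction unassigned.

**Which measurements would decide it?**

She should identify derivatives by LC-MS of fed and unfed controls, then quantify parent plus conjugates in both cells and medium from matched incubations. Calling the molar totals C and M, she calculates C/(C + M) and checks C + M against the amount supplied. Given comparable recovery, a fraction below the wild type's with more in the medium supports export. The converse supports import.

**What if that fraction stays the same?**

A shift between free and conjugated forms without a change in retention suggests altered metabolism or compartmentation. It gives no evidence of net transport in either direction.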